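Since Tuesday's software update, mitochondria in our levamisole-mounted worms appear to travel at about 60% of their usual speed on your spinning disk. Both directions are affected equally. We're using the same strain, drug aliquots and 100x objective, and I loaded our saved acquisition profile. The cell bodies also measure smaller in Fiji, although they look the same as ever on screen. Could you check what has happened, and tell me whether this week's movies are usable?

My best bet is that the update changed the pixel calibration, and your movies are recoverable. A timing error or sick worms could lower speeds, but wouldn't explain cell bodies that look normal yet measure smaller. Saved profiles don't necessarily preserve hardware calibrations.

I can't inspect the system from here, but these checks should settle it:

1. Open raw movies from before and after Tuesday in Fiji and compare Image > Properties. I expect the new pixel width to be about 60% of the old, perhaps because the software assumes an extra 1.6x magnifier.
2. Compare cell body widths in pixels. If these are unchanged, only the scale label is wrong. If they differ, check binning and any magnification changer, since the old calibration won't apply.
3. Image a stage micrometer with your profile and the 100x objective to get the true pixel size.
4. Compare frame timestamps with the interval your analysis uses, especially if calibration doesn't explain the whole slowdown.

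If the scale is the only fault, enter the correct pixel size on copies of the movies, or multiply existing speeds and run lengths by the true pixel size divided by the recorded one. Reapply any movement thresholds in microns, as these affect the motile fraction. Have the stored calibration corrected too, and alert everyone who has imaged since Tuesday.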